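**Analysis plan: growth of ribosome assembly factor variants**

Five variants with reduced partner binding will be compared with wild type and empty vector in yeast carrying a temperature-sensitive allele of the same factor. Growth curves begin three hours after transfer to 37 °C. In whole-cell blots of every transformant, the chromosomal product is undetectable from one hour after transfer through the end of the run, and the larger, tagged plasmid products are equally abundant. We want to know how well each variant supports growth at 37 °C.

Temperature-sensitive hosts can mislead when the inactivated protein persists. It may keep a weak binder off its partner despite equal expression or, in a self-assembling protein, mask a defect through mixed assemblies. Such cases call for depletion or deletion. Reports vary, so each system needs checking, and our blots already supply that check: the resident protein disappears before measurement starts. We will therefore analyze this as ordinary complementation.

1. We will grow three independent transformants per construct, with randomized well positions and both controls on every plate.
2. After subtracting the medium blank, we will fit the natural logarithm of optical density against time during exponential growth. The slope is the growth rate.
3. We will divide each rate by the wild-type rate on that plate and report means with 95% confidence intervals, treating transformants as the replicates.
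4. Variants indistinguishable from empty vector will be listed as giving no detectable complementation.

Reduced growth will be attributed to the variant at 37 °C. No additional host is required.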